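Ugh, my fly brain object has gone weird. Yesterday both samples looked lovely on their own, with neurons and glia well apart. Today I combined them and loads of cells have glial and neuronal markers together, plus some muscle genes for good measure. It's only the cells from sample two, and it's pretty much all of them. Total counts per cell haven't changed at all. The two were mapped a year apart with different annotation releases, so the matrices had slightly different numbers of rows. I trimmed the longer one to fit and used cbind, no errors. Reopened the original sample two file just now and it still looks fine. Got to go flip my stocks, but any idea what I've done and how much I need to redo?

You've almost certainly shifted sample two's gene labels. cbind joins rows by position and takes the names from the first matrix, so wherever the annotations diverge, sample two's counts land on the wrong genes. That scrambles markers while preserving totals. Your originals are fine, and you only need to redo the merge and everything after it.

1. Confirm it by running identical(rownames(m1), rownames(m2)) on the matrices you combined. I'd expect FALSE.
2. Reload both untrimmed count matrices with FBgn IDs as row names, since symbols change between releases. In Read10X, use gene.column = 1.
3. Run shared <- intersect(rownames(m1), rownames(m2)), then cbind(m1[shared, ], m2[shared, ]), prefixing the barcodes by sample first so they stay unique.
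4. Check which genes dropped out, and use FlyBase's ID Validator to update any important ones.
5. Rerun QC, normalisation, variable genes, PCA, any integration and clustering. The markers repo and nSyb should separate again, and the widespread muscle signal should disappear.

That should be an afternoon at most. Before any differential expression between the samples, remap both to the same annotation if you have the FASTQs, since changed gene models can look like biology. That is also the fallback if many IDs fail to match.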